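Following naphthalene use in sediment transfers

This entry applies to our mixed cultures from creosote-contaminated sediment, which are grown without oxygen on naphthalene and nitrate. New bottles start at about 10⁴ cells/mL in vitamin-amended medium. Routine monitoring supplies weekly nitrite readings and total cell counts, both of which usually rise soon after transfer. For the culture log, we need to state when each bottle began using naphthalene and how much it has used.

1. Log early growth and steadily rising nitrite as nitrate-reducing activity, with naphthalene probably largely untouched. Do not divide by the theoretical 24 nitrite per naphthalene. In heavily diluted benzene enrichments, nondegraders can produce several tenths of a millimolar nitrite first, apparently from vitamins. That donor assignment rests on timing, and its extension to naphthalene needs the checks below.

2. Measure naphthalene directly by gas chromatography in many replicates. This matters most, because it establishes consumption, and matching bottles may start at very different times.

3. Include uninoculated, naphthalene-free and vitamin-free controls. These reveal physical losses, background nitrate reduction and the effect of the additives, respectively. Keep them even if the recipe seems too lean to support growth.

4. Assay nitrate and nitrite in the bottles sampled for naphthalene. Plot nitrite against nitrate consumed, then naphthalene against nitrite. Check whether substrate loss begins where the first plot bends below a slope of one, because slower accumulation may mark the degraders' onset. Establish this point for our own culture and medium.

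5. Do not apply the theoretical yield after subtracting background either. With benzene, that can understate consumption severalfold, and our yield needs measuring.

6. Compare bottles at equal degradation stages, since grouping by age mixes active and inactive cultures.

7. Multiply each candidate degrader's copy-number-corrected 16S fraction by the total count, and see which follows naphthalene loss. Total counts alone include everything growing on other donors.

8. Balance the electrons to test the attribution. Assuming denitrification, electrons accepted equal 2 × nitrite formed + 5 × (nitrate consumed − nitrite formed). Compare the excess over naphthalene-free controls with 48 per naphthalene lost, allowing for biomass. Similar nitrite in those controls implicates other donors.

The early phase may be small or absent in dense, active cultures or in medium without organic additives.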